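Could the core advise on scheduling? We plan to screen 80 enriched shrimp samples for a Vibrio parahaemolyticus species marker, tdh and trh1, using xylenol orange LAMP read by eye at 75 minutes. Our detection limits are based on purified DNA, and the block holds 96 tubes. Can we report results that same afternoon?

Please allow another day, because you are scoring a downstream consequence of the reaction. Whenever a signal needs a further step, positives that stall there get counted as negatives. Fungal mutants that fuse normally can score poorly in colony counts of mating, probably because the fused cells fail to grow.

Your further step is a pH drop from about 8.5 to below 6.7, so you risk clearing contaminated shrimp. A single primer set, as happens with trh1, can amplify in shrimp extract without turning yellow, despite performing well on purified DNA.

Beforehand, spike target-free shrimp at 1–10,000 CFU per portion, enrich, and compare colour, gel and qPCR for each target. Then use the extra day for qPCR on species-positive samples, covering every colour-negative target that is weak or still unvalidated.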